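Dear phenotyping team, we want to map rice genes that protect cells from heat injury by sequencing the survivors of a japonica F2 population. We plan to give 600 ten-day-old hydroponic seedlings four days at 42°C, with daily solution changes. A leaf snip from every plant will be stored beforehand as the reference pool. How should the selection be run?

Distorted segregation is the usual concern with survivor pools, but your reference snips will reveal it.

The harder issue is that selection rewards every way of staying alive, and prolonged heat offers two ways to die. Besides overheating, an exposed organism can dry out whenever evaporation exceeds intake. At ordinary chamber humidity, your survivors could be enriched for alleles that restrict transpiration, sending you after stomatal genes in the belief that they protect cells directly.

Submerged roots do not prevent lethal shoot dehydration in rice this young. Near-saturated air lets more plants through despite suppressing cooling, probably by conserving their water. We would split the population between 65% and near-saturated air, after piloting three and four days to get partial survival in each. Score after ten days of recovery, and sequence the two survivor pools separately. Peaks confined to the drier selection would be candidates for water retention, so pursue first those that persist in humid air.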